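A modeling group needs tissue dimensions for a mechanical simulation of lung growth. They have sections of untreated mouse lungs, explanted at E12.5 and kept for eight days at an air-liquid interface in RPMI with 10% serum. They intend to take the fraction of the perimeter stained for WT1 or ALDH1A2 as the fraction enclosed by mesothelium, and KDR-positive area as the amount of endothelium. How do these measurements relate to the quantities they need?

Let m be the true mesothelial fraction of the perimeter, s the probability that mesothelium stains, and b the probability that other surface stains. The expected stained fraction is

f = sm + b(1 − m), so m = (f − b)/(s − b).

Equating f with m assumes that s is near one and b near zero. That is reasonable in embryos. After a week of culture, however, both markers can be unfaithful, even on the air-facing side. With s and b unknown, f cannot determine m, and pooling the markers leaves the same unknowns.

First, stain uncultured E14.5 lung alongside the explants to verify the reagents. Next, check blind whether independent day-eight controls show a reproducible outline. Unless they do, enter mesothelium as not assessable, calculate no coverage and model no holes. Obtaining m would require something like a validated lineage label.

The same reasoning applies to KDR, so validate EMCN instead. ACTA2, TAGLN and POSTN also tend to retain their patterns. The evidence is sparse and qualitative, and supplies no correction factor.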